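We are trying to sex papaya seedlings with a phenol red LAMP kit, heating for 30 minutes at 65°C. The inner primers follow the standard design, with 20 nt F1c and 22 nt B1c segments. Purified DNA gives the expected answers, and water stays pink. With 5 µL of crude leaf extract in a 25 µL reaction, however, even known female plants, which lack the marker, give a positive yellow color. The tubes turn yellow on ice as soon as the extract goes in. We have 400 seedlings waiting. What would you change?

Change the sample preparation and leave the primers as they are. False positives that develop during heating can come from inner primer interactions, and those often improve when F1c and B1c are both trimmed to roughly 12-17 nt. Your color appears immediately on ice, before amplification could have occurred. Phenol red reports pH in a weakly buffered mix, so the extract is simply acidifying the reaction. The usual checks for sample compatibility are what you need.

First, measure the pH of several extracts and of the extraction liquid alone. This tells you whether the acidity comes from the leaves or from the solution you grind them in. Compare that solution with the kit's limits on buffer carryover.

Second, dilute extracts from known marker-positive and female plants 1:5, 1:10, 1:20 and 1:50 in nuclease-free water. Add 1-2 µL to each 25 µL reaction, in triplicate.

Third, photograph the tubes before heating. Reject any condition that has already turned orange or yellow, because its final color cannot be interpreted.

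Fourth, incubate the remaining tubes for your normal 30 minutes, alongside water, an extraction blank and purified positive DNA. Also spike purified positive DNA into female extract at each dilution. A spiked tube that stays pink points to inhibition or to buffering that prevents the color change.

Fifth, choose a dilution at which every tube starts pink, all known positives and spikes finish yellow, and unspiked females remain pink. Prefer one whose neighboring dilutions also work, since leaves vary. If no dilution succeeds, purify the DNA or use a well-buffered LAMP mix with a fluorescent readout.

Finally, confirm the preparation on about 20 plants of known sex before starting on the seedlings. Keep the color check before heating in your routine, and repeat any sample that fails it at a greater dilution.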